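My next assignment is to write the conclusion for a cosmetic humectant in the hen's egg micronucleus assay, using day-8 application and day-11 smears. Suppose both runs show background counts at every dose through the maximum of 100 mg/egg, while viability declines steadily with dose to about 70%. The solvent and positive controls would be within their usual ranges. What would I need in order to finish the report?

I need to know what limited the dose and whether the substance reached the embryos. A day-8 negative would worry me if strong toxicity, meaning viability under 40%, stopped the series below something like 1 mg/egg. Benzo[a]pyrene escapes detection in those circumstances. With that pattern, I would establish a new dose range on day 9 and retest with a single application before concluding anything.

Here the series goes all the way to 100 mg/egg, a hundred times that rough threshold, and most embryos are still alive. Toxicity has not restricted the dose, so I have no reason to add a day-9 run.

Exposure is also covered, because the dose-dependent decline in viability shows that the humectant reaches the embryos. The positive control shows that the eggs can respond, and the second run confirms the first.

I will include the viability figures as evidence of exposure and report the humectant as negative in this assay under the standard day-8 schedule.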